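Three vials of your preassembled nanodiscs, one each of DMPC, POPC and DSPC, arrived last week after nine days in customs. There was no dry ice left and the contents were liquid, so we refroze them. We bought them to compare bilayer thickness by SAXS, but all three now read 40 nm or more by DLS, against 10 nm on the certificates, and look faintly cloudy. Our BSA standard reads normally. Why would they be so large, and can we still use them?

The discs have most likely aggregated or fused during the warm spell and refreezing, so please don't use them for SAXS as they are. Large particles would dominate the scattering.

1. Send us the order and lot numbers, customs dates and DLS results to request replacements, ideally shipped with dry ice top-ups.
2. Meanwhile, spin an aliquot of each at 16,000 g for 10 minutes and run the supernatant on Superdex 200. DLS overweights large particles, so intact discs may remain.
3. If you recover a symmetric peak reading about 10 nm, keep it at 4 °C for pilot measurements only, since its lipid content may have changed.

For the final comparison, control temperature carefully. At room temperature, POPC is fluid, DSPC is gel, and DMPC is near its 24 °C transition.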